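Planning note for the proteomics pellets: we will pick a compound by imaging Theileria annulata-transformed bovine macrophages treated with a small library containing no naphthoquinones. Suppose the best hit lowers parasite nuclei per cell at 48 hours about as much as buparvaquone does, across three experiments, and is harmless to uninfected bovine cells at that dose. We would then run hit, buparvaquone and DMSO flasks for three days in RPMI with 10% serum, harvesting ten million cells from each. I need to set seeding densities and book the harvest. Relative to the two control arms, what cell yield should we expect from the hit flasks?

My first thought is that the hit should behave like buparvaquone, since these macrophages need a functioning schizont to keep proliferating. But the selection criterion is nuclei per cell, a ratio that can fall either because the parasite is damaged or because the host divides faster than the parasite replicates.

Could division alone produce a large enough drop? I'll take roughly sixteen nuclei per schizont and a host doubling time of about a day. If a compound stops parasite nuclear replication but leaves transforming signals intact, the schizont is still shared between daughters at mitosis. That leaves about four nuclei per cell at 48 hours and two at 72. It would look like an excellent hit, yet many cells would still carry a parasite at harvest. With this mechanism, the strongest reduction actually requires continued host growth.

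Buparvaquone attacks parasite mitochondrial electron transport, and host proliferation winds down as transformation fails. A different scaffold could share that target, but nothing here establishes that. The lack of toxicity in uninfected cells makes direct host killing unlikely, and three experiments make noise unlikely. Neither tells me whether infected cells arrest.

Over three days, DMSO cultures might expand eightfold and buparvaquone cultures perhaps two- to threefold. Seeding the hit heavily to compensate for an arrest that never comes could therefore give an overgrown culture, with nutrient depletion contaminating the proteomic comparison.

I would provisionally expect a yield above buparvaquone and possibly close to DMSO, though I am much surer that matching nuclear counts need not mean matching yields than I am of this hit's mechanism. I would book day three and seed the hit at the DMSO density, roughly two million cells in 20 mL. Beforehand, I would check host cell counts in the 48-hour images, adding parallel flasks if they show arrest.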